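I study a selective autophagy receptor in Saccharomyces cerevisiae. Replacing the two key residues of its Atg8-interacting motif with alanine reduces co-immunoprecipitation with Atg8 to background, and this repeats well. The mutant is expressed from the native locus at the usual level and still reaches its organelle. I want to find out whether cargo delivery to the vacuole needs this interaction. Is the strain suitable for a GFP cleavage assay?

Yes, use it. Double-alanine mutants can mislead in cells with several ATG8 paralogs, because losing the one you tested may leave others bound and able to support function. In human cells, that calls for an accompanying deletion of the core and its C-terminal flank, with both mutants tested against all six paralogs. Budding yeast has a single Atg8, and you have already shown loss of binding to it. Compare free GFP release in your mutant, wild-type and receptor-null strains under the same inducing conditions.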